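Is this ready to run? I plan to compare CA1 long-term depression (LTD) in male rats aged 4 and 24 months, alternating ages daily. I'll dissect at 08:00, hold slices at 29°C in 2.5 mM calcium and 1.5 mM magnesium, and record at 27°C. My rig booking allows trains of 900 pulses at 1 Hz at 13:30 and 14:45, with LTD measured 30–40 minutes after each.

Putting old and young tissue on one schedule can make a slower response look like a smaller one, but only if the test arrives while the slower group is still catching up. With 1 Hz LTD, that happens around 3–5 hours after slicing, when aged slices show half the adult depression or less despite identical rest.

Your trains fall five and a half and six and three-quarter hours after dissection. Both are inside the 5–7 hour window, where LTD has largely levelled off at both ages under these temperatures and ion concentrations.

So yes, run it as written. Give each slice 10 minutes to settle and at least 10 of baseline, start the trains at your booked times, and compare the ages with slices nested within rats.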